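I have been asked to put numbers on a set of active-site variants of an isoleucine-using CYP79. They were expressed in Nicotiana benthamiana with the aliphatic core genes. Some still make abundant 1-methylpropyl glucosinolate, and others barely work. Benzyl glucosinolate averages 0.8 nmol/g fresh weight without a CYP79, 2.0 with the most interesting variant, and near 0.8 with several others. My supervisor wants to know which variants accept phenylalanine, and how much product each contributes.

Can I take 0.8 off everything? That works only if the host contributes equally in every treatment, and an active CYP79 can abolish its contribution. I could understate a variant by the whole 0.8, however well I replicate.

So I will keep the measured values and attach ranges, running from the variant mean minus the control mean, floored at zero, up to the variant mean. The interesting one gets 1.2–2.0 nmol/g, ignoring sampling error and assuming it doesn't stimulate host production. A significant excess would support phenylalanine use. Those near 0.8 remain undecided.

The next batch needs both no-CYP79 leaves and CYP79D2, which is active but doesn't use phenylalanine, with all doses and downstream genes matched. Both go in the table with detection limits. If CYP79D2 clears the background, benzyl product persisting with a similarly vigorous variant deserves a microsomal oxime assay on phenylalanine alone.

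Little is known about this suppression, and my feeble variants may suppress less, so CYP79D2 cannot become my blank. I will also repeat with the aromatic core genes before ruling anything out.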